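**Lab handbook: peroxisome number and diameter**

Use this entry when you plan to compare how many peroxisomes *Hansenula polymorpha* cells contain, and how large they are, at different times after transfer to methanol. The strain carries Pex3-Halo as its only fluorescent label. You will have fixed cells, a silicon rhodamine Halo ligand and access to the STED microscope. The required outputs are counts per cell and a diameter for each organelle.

These images arise from dye bound to Pex3 in the peroxisome membrane. HaloTag labels Pex3 densely, so an optical section through an organelle appears in STED as a clear ring.

1. **Confirm what is being measured.** Extra care is needed when a scarce partner such as Atg30 must be correlated with Pex3. Its STED signal is faint and sparse, and noise lowers correlations, so that work starts with a GFP partner in confocal mode. Here Pex3 is the only label and no partner profile is needed, so ordinary STED is right.
2. **Label all samples alike with silicon rhodamine.** This keeps the outlines comparable between time points.
3. **Acquire STED sections through each cell.** STED resolves small peroxisomes that confocal imaging cannot, and covering the full depth catches those outside a single plane.
4. **Count each organelle once.** The same ring can appear in neighbouring sections.
5. **Fit a circle at each organelle's widest section.** An off-centre section underestimates its size. Enter the diameters and counts straight from these STED images.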